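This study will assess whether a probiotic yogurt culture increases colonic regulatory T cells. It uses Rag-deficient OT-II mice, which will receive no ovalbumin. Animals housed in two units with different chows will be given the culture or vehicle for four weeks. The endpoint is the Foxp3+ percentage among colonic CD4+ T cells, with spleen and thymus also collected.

We will calculate probiotic-minus-vehicle differences in percentages and counts within each tissue and chow. A negative spleen will not justify assuming a zero colonic baseline. In Rag-deficient DO11.10 mice never given ovalbumin, partly diet-dependent gut Tregs can exceed wild-type frequencies despite virtually no thymic and few splenic Tregs. That finding is not universal and may not extend to OT-II, so we will inspect vehicle colons first. Origin will be assessed by examining the thymus, since such background cells can appear thymic by Helios, Neuropilin-1 and DNA demethylation.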